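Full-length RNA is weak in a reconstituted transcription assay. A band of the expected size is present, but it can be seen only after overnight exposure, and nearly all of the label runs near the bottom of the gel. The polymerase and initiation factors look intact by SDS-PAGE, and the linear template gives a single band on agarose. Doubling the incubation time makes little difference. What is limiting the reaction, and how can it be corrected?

My best bet is that the labeled nucleotide is too dilute. If it is supplied mainly as radioactive tracer, its concentration can be well below what the polymerase needs, so transcripts stall or abort early. Add the matching cold NTP to 10 to 25 µM, with the other three at 200 to 500 µM and about 10 mM MgCl2. Full-length signal often rises despite the lower specific activity.

The bottom of the gel may mislead you, though, because most label remains unincorporated even in a good reaction. Run a control without polymerase beside the complete reaction on a 20% urea gel. A ladder that depends on polymerase means initiation works but escape or elongation fails. If the two lanes look alike at the bottom, that is free label, and you have little initiation or poor labeling. On the same gel, try 2, 10 and 50 µM of the cold nucleotide, using fresh NTPs. If you already use hundreds of micromolar, you are diluting the label, and lowering it is the fix.

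The next suspect is the ratio or activity of the proteins, since intact bands on SDS-PAGE need not be active. Start with about 20 nM each of template and polymerase, and titrate each factor from equimolar to tenfold excess. Factors that bind DNA can inhibit at the high end. Also add up the salt arriving with the protein stocks and aim for roughly 50 mM or less, because promoter opening is often salt sensitive.

If neither helps, incubate a labeled RNA with the protein mix. Degradation points to RNase, which calls for an inhibitor and repurification of the offending component. If the RNA survives, confirm the promoter by sequencing and swap in proven proteins one at a time. Keep these tests to 15 to 30 minutes, since longer incubation is gaining you nothing.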